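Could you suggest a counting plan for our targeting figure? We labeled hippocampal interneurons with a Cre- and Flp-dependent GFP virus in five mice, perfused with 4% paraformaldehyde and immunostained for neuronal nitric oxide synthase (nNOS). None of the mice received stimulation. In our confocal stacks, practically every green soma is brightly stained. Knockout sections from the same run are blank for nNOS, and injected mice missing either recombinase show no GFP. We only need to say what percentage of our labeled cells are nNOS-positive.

You can use the stacks you already have. The time to worry about preparation is when many labeled neurons appear to lack nNOS. Standard 4% paraformaldehyde can keep the antibody from detecting weaker cells, making accurate targeting look poor, and in that situation I would ask for new tissue fixed briefly at 1%. However, practically all your green somata already stain. There is no sizable group of negatives for gentler fixation to recover, and masking would not create false positives. Your controls also address antibody specificity and viral leak, so an ordinary colocalization count will do.

1. Select sections at regular intervals through the labeled region, beginning at a random position. Include the edges of the injection as well as its center.
2. Hide the nNOS channel and mark every GFP soma. Follow each through the stack so that you count it only once.
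3. Set a positivity threshold using the knockout sections imaged at the same settings, and apply it throughout.
4. Restore the nNOS channel and score each marked soma in individual thin planes. Require signal inside the cell, because a projection can superimpose a neighboring dendrite.
5. Keep any negative somata in the denominator. If their processes stain, note that separately.
6. Have a second person score a subset independently, and resolve any disagreement about the criteria.
7. Work out 100 × GFP somata positive for nNOS / all GFP somata for each mouse. Plot the five values with their mean and spread, treating the mouse as the replicate.
8. Give the cell totals, antibody, fixation and controls in the legend.

Describe the result as the specificity of your labeling. It does not tell readers what share of all hippocampal nNOS neurons the virus reached, but your figure makes no such claim. You need no additional animals or change of fixative.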